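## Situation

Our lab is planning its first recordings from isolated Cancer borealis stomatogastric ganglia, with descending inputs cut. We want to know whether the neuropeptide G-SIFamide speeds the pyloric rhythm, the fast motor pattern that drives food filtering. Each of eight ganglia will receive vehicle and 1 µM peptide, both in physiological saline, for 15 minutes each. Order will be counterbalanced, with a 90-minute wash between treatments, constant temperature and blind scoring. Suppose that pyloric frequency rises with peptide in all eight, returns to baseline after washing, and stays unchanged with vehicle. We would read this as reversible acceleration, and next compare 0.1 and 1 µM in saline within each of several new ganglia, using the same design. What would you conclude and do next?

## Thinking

Bath application gives a clean answer when the preparation is stable, has room to respond, and recovers between treatments. Cutting the descending inputs puts stability most in doubt, so I'd start there. It's a known feature of this ganglion that the pyloric rhythm slows or stops without those inputs, and its activity can drift afterward. Could spontaneous recovery masquerade as a peptide effect? It would have to coincide with peptide in both treatment orders, reverse on washing and spare the vehicle periods, in all eight ganglia. That isn't credible.

Room to respond is settled by the rise itself, and a slow baseline probably helps. Warming would speed the rhythm too, but temperature is constant. The vehicle covers the disturbance of switching solutions, and blind scoring covers our hopes. Peptides can leave lingering effects, but frequency returns to baseline, and the ganglia given peptide first show nothing during their later vehicle treatment.

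Could the peptide be working through something other than the pyloric neurons? Possibly, since other cells and the terminals of the cut axons remain in the ganglion. But you're claiming that the rhythm accelerates in this preparation, which doesn't depend on identifying the target cell.

Now, does the design carry over to two concentrations? The new feature is that each ganglion sees peptide twice, so desensitization could shrink the second response even after baseline has recovered. With 90 minutes of washing and counterbalanced order, though, that would tend to add scatter or show up as an order effect, and is unlikely to manufacture a dose difference. The lower concentration might do little, but that would be an informative result. And plain saline brings no serum enzymes or binding proteins that would give me a particular reason to distrust the dose.

With eight of eight responding, I'd be confident that 1 µM G-SIFamide reversibly speeds the pyloric rhythm in ganglia cut off from descending input. Go on to compare 0.1 and 1 µM in new ganglia with the same design.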